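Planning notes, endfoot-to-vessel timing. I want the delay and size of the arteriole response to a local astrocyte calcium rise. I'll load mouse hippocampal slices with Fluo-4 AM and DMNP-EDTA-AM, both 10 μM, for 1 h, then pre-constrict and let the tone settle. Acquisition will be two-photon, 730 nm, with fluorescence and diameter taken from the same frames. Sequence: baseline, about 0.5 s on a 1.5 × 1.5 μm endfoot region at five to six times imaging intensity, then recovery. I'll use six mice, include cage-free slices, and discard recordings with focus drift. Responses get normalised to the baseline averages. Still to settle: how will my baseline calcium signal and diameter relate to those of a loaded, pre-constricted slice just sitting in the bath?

Classical uncaging assumes that the observation light leaves the cage intact. Here 730 nm both excites Fluo-4 and photolyses DMNP-EDTA, so baseline imaging releases some calcium, which cage-free slices cannot reveal.

The amount depends on intensity and dwell time. Five to six times the intensity gives 25–36 times the two-photon rate. In an illustrative 50 × 50 μm field, the target also receives only about a thousandth of the scan time. A minute of imaging therefore delivers roughly 0.4% of the dose from 0.5 s concentrated on that region, slowly enough for pumps to clear the calcium. This margin would largely vanish if the pulse merely brightened those pixels during ordinary frames.

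The cage also works best in dialysed cells with controlled magnesium. In intact astrocytes, much of it binds magnesium, reducing calcium yield. That affects the evoked response, while any resting buffering is shared with the loaded slice in the bath.

With a dedicated region scan, baseline calcium and diameter should closely match those of the unimaged, loaded, pre-constricted slice, making normalisation reasonable. Confirm this by comparing the first frames with the later baseline in a cage-loaded run without a pulse. If fluorescence climbs or diameter drifts, reduce power or frame rate.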